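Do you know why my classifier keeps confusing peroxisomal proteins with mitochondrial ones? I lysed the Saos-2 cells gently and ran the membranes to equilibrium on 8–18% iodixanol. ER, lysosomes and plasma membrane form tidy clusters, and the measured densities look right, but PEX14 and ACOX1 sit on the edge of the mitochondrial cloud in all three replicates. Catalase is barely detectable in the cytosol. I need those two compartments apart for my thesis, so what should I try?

Most likely the two band too close together on this gradient, so I'd try differential centrifugation. Pelleting rate scales with diameter squared, so the generally larger mitochondria should come down earlier, giving distinct profiles even from impure pellets. The low cytosolic catalase argues against peroxisome breakage.

Keep your gentle lysis, clear at 200 g, then collect nine pellets from about 1,000 to 120,000 g, plus the final supernatant. Analyse these alongside your gradient data, since pelleting is weaker at separating peroxisomes from ER, ER from plasma membrane, and lysosomes from mitochondria.

Before paying for more mass spectrometry, blot a pilot for PEX14, catalase, citrate synthase and calnexin, as results with both methods vary between cells and labs. You want reproducibly different profiles.

Check your existing profiles too, including later principal components:

- If both peak in the last fraction or pellet, extend the gradient to about 8–35%, where peroxisomes may band denser. You could instead run the bottom material on a second, 20–40% gradient, at about 100,000 g for two to three hours.
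- If the peaks are slightly offset, collect smaller fractions there and check that you aren't pooling away the difference.
- If the profiles already differ clearly, check the training set. Balance the classes and remove dual-localised proteins such as FIS1, MFF and MAVS.

If they still overlap, remove the heavy mitochondria at 3,000 g for ten minutes before loading the denser gradient, and analyse that pellet as an extra fraction. Immunocapture with tagged PEX26 is a good fallback for peroxisomes alone.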